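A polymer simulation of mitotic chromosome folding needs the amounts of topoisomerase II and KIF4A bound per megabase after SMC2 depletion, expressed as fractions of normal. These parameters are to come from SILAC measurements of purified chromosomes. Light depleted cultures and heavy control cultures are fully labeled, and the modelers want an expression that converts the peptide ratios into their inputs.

Ordinarily one mixes equal cell numbers and reads each ratio as a change in binding, but that confounds binding with chromosome survival.

A protein's signal is proportional to its amount per unit DNA multiplied by the DNA recovered. Its light/heavy ratio is therefore R = a × s, where a is the desired parameter and s is the mutant/control DNA ratio in the mixture. Condensin loss seems to weaken chromosomes, making s roughly one half.

Dividing by H4 should cancel s. However, suppose a fraction f of the protein's control signal comes from unchanged co-purifying material. Then:

R = (1 − f)as + f

R/R_H4 = (1 − f)a + f/s

The unknown background term doubles, imitating enrichment. This is one plausible, unproven reason why normalization alone can fail.

So set s to one physically. Purify the populations separately, assay each DNA concentration c with PicoGreen, and combine volumes m/c for the same mass m. Once core histones read near one, supply R/R_H4 as the estimate of a. Background still dampens real changes, and lost chromosomes go unmeasured, so check both parameters by imaging intact cells.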